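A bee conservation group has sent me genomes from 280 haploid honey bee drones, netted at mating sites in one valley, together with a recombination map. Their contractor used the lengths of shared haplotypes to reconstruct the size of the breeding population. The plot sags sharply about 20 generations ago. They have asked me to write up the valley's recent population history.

First I must look for brothers, by dividing each pair's summed identity-by-descent length by the map length. Sons of one queen share about half their genomes through an ancestor one generation back. Segments younger than 1.5 generations can account for part of an IBDNe sag near generation 20, even with accurate detection. Moving the cutoff from 2 to 4 cM would leave the brothers' long segments in place and cost me accuracy further back.

I'll call with hmmIBD at 2 cM and refit after thinning related pairs at 0.5, 0.35 and 0.25. Total sharing is an unvalidated stand-in for age, and heavy thinning could exaggerate recent size.

This reasoning comes from limited parasite simulations, and other labs' findings are inconsistent, so bees need their own benchmark. I'll simulate a steady haplodiploid population with our sampling, markers and recombination, recording ancestry. Comparing true and called segments, each with and without the youngest ones, will show whether the sag eases. I can calibrate the thinning there too. Unless beekeeping records confirm a crash, I'll report only the general trend and flag the sag as possibly caused by kin.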